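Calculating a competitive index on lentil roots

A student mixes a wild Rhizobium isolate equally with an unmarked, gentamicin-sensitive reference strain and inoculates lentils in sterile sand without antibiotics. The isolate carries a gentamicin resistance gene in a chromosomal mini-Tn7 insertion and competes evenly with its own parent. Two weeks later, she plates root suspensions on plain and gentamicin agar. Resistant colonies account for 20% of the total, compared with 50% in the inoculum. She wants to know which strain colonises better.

Selective counts understate a strain when its marker sits on a plasmid that cells lose without selection, as happens in some wild rhizobia even with RK2 par stabilisation. This marker is inherited with the chromosome, so plasmid loss cannot explain the decline, and the ordinary calculation applies.

Obtain the reference count by subtraction. With final share p and initial share p₀, the index is [p/(1−p)]/[p₀/(1−p₀)] = (0.2/0.8)/(0.5/0.5) = 0.25. Calculate it for each plant and report the geometric mean with a confidence interval. The isolate has about a fourfold disadvantage under these conditions.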